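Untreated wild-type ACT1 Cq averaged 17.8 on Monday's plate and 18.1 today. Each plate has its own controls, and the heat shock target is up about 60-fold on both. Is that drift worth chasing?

No, that isn't worth chasing. A shift of 0.3 cycles between plates is ordinary run-to-run variation. It corresponds to about a 1.2-fold difference in apparent template, which a fresh master mix, slightly different pipetting, a separate reverse transcription or an automatically placed threshold can easily produce.

Because each plate has its own controls, a shift affecting the whole plate cancels when you calculate ΔΔCq. Getting about 60-fold induction both times shows that it has done so. That response is roughly six cycles, so even an uncorrected 0.3 wouldn't change your conclusion.

Keep normalising within each plate, then combine the results as ΔΔCq or log2 fold changes, and do your statistics on that scale. If the two plates used the same cultures, they count as technical repeats, so you would still want three independent biological replicates for a figure. Where you can, keep each treated sample on the same plate as its untreated control, and use a consistent threshold setting for each primer pair.

The comparison that matters more for ACT1 is untreated against heat-shocked samples within a plate, because heat shock can lower housekeeping transcripts and inflate the apparent induction. You can check that in the data you already have. If they agree within about half a cycle at equal RNA input, you're fine. If ACT1 moves consistently by more than that and the exact fold change matters, add a second reference and confirm that it holds steady.

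I'd only start troubleshooting if the control Cq moved by a cycle or more, kept creeping upward over successive runs, or technical replicates began to differ by more than about half a cycle. In that case, try fresh cDNA and primer aliquots first. For a long series, running an aliquot of one pooled cDNA on every plate makes such trends easy to spot. For now, keep both plates and carry on.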